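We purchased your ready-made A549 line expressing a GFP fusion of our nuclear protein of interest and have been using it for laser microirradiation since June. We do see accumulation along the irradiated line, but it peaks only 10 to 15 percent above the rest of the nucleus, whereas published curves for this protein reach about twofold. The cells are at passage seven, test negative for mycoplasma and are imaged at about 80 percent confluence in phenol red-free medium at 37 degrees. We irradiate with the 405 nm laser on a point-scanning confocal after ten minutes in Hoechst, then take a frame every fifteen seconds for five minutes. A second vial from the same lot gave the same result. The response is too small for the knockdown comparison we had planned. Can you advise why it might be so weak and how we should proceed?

The likeliest explanation is that your irradiation produces less damage than the published method. Two matching vials make a bad thaw unlikely, although they cannot exclude a limitation of the line. We suggest checking these in order:

- Increase the dose. Try Hoechst 33342 at 10 µg/ml for 20 to 30 minutes, then one, two and four times your current scan iterations. Stain for gamma-H2AX, aiming for strong, confined stripes.
- Image sooner. Some proteins peak within seconds, so record every one to two seconds for the first minute. If the signal is still rising at five minutes, extend to 30.
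- Plate at 50 to 60 percent confluence. Crowded A549 cells accumulate in G1, which weakens recruitment of S and G2 factors.
- Compare dim and bright nuclei, and check whether the published curves used transient overexpression. Surplus fusion protein can dilute the contrast, but a splicing factor at low levels may be too occupied in splicing to relocate. If yours is one, test higher expression or an hour of 50 µM DRB to free it, although any gain may not reflect normal behaviour.
- Check the measurement. Use a narrow region, subtract background, correct for bleaching and avoid saturated pixels.

If the damage stripes are strong but recruitment stays weak, stain for the endogenous protein in irradiated parental A549 cells. Clear tracks there would implicate the fusion, so please send us the lot number, settings and images to investigate. Weak tracks in both suggest a difference in cell type or expression level, and the published cell line may suit you better. Postpone the knockdown until controls reproducibly reach roughly 1.5-fold.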